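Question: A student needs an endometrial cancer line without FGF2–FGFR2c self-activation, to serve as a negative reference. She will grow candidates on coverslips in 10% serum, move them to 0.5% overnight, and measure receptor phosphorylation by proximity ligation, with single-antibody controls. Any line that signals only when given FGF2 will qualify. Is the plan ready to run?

Model answer: The cells are classified just after their environment changes, so a temporary reaction could be recorded as a permanent trait. Similarly, blood vessel cells given foreign DNA seem poor at expressing it, probably because its arrival triggers their defences.

Here the disturbance is serum withdrawal. If a line needs serum to make FGF2, it could qualify as negative despite stimulating itself in everyday culture.

The plan therefore needs revising. Overnight starvation can lower endogenous FGF2 and hide the loop, even though added ligand still activates the receptor. Other labs find starvation-resistant FGF loops in other cell types, so each candidate needs checking. She should assay in 10% serum, retain 16 hours in 0.5% as a comparison, and stain for FGF2 in both. A line should qualify only if it is also negative in full serum.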